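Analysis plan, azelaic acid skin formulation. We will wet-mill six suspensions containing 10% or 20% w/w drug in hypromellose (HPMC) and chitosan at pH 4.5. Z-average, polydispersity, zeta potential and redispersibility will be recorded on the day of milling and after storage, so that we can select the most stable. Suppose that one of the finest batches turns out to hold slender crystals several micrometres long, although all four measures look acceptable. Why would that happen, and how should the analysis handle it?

These suspensions do grow needles behind acceptable readings, because dynamic light scattering (DLS) chiefly reports the dominant nanoparticles. Below about 400 nm, needles are usually present when milling ends, and warm storage brings them out in coarser batches too. The cause is unsettled: fine particles may dissolve and feed larger crystals, or drug dissolved by heat may crystallise as it cools.

Microscopy will therefore precede ranking. We will sample each batch fresh and after ten days sealed at room temperature and at 40 °C. After redispersion, thin, undiluted films on sealed slides will be viewed at 200× and 500×. Unmilled suspension and day-zero images will distinguish new growth from leftover crystals.

Any batch with needles longer than 2 µm will be rejected. Replacements will use 3.0% HPMC and 0.3% chitosan, milled with 0.45–0.55 mm polystyrene beads for 240 minutes at 4000 rpm under continuous cooling. This prevents needles for ten days at room temperature, but not always at 40 °C, so replacements face the same screen. Only passing batches will be ranked by DLS drift and redispersibility.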